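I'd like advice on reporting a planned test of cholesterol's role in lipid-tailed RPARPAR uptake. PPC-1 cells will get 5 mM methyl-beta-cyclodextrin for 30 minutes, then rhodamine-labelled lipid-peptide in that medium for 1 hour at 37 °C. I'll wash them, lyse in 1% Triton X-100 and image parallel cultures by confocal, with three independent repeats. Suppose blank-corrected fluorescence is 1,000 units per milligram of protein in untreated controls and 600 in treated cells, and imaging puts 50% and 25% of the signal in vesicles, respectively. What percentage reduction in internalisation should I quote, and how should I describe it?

Your lysate measures surface and internal material together, so the fall from 1,000 to 600 is a 40% reduction in cell association. Applying the imaging fractions gives 500 vesicular units per milligram in controls and 150 after treatment, a 70% reduction. The remainder, presumably mostly plasma membrane, barely changes, from 500 to 450. This assumes that the imaging fractions represent whole cells and that rhodamine is similarly bright in both locations.

One concern is that cyclodextrin stays in the medium, where it can bind the lipid tails and keep the probe away from cells. If reduced supply explained the result, however, both pools should fall roughly together. Instead, the non-vesicular pool falls by only 10%, and the ratio of vesicular to non-vesicular signal drops from 1 to 0.33. Sequestration could contribute, since slower endocytosis would leave more probe at the surface and mask some loss, but it is a poor explanation for the whole shift.

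Toxicity is also worth considering after 90 minutes of exposure. Detached cells are largely accounted for by protein normalisation, so most of the remaining cells would have to be dead or badly impaired to produce this drop. That is unlikely at a conventional 5 mM dose if they remain spread and intact in your images, and a dye-exclusion check would document it.

I would quote about 70%, calculated within each repeat, and write: "Methyl-beta-cyclodextrin reduced estimated vesicular uptake by about 70% and total cell-associated fluorescence by 40%, with little change in non-vesicular signal." State that the estimate combines lysate and imaging measurements and that cyclodextrin was present throughout. Describe the result as consistent with cholesterol-dependent internalisation, without assigning it to caveolae or rafts, since depletion affects several routes. A firmer claim about cholesterol itself would need cyclodextrin washout before adding the probe, plus rescue by cholesterol repletion.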